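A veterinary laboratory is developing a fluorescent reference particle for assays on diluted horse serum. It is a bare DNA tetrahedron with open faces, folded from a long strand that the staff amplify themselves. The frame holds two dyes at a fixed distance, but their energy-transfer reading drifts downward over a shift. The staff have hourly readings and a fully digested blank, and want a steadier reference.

The long strand is amplified in-house, so protection can enter through its nucleotides. If a fraction f remains whole, the reading is E = f × E_initial + (1 − f) × E_blank, so steadiness requires maximizing f. Adding α-thio-dNTPs initially raises f by hindering nucleases. By 35%, however, misfolding erodes the benefit, although amplification still works, and extra staples are unlikely to help. Therefore replace 15–20% of each dNTP. Expect perhaps twice the ten-hour survival, with substantial drift remaining. This shape and serum may behave differently, so compare images and f with unmodified particles.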